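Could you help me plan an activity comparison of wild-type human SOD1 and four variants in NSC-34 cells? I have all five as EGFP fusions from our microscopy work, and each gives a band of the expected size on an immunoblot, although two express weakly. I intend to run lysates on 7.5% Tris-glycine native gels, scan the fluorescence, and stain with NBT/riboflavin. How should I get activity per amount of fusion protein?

Reclone all five as tdTomato fusions for the activity gels, and keep EGFP for microscopy and denaturing immunoblots. On your gels, SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry. The mouse enzyme clears the stain without fluorescing, so your scan would look clean while host activity entered the ratio. Your two weak expressers should be especially prone to inflation.

1. Transfect the tdTomato constructs, including inactive G85R, and leave one well untransfected.
2. Lyse under cold, nondenaturing conditions after about 48 hours. Use a dilution series to choose a load at which both signals are linear.
3. Run at 4°C, scan fluorescence, stain the same gel, and align the images.
4. Confirm that neither control shows clearing at the fusion positions, since the tag choice rests on qualitative evidence. If either does, adjust the gel percentage or run length.
5. Divide background-subtracted fusion clearing by the matching fluorescence, excluding the host band. Include the same species in every lane, remembering that mutants can be mostly monomeric.
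6. Normalize to wild type on that gel, and report the dimer fraction separately.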